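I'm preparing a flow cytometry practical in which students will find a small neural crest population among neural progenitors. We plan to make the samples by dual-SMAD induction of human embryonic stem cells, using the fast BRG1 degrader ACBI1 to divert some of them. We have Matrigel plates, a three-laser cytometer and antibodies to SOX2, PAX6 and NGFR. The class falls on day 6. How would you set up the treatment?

You're combining two interventions, one that removes a regulator and one that launches a fate choice, so you have to decide their order. It is tempting to give them together when removal is fast. But a cell may start responding while some of the regulator survives, or before the consequences of losing it have developed.

In your cultures the regulator is BRG1 and the launch is the switch to induction medium. Adding ACBI1 at that switch, or afterwards, gives no rise in NGFR, probably for one of those two reasons. Your students would be hunting for a population that you hadn't made, and might blame their gating.

Deplete first, despite the compound's speed. Put 0.5 µM ACBI1, or matched DMSO, into the pluripotency medium 24 hours before induction. Next day, use spare wells to confirm that BRG1 has gone and OCT4 and NANOG have stayed. Plate 200,000 single cells/cm² in induction medium with compound and 10 µM Y-27632, and renew the compound at each daily feed. Expect a minority, around a tenth, that is NGFR-positive and negative for both SOX2 and PAX6.

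Your line may have its own window, so rehearse before term. Move the start across days 0 to 3 in wells treated until harvest, and move the washout across those days in wells started on day −1.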